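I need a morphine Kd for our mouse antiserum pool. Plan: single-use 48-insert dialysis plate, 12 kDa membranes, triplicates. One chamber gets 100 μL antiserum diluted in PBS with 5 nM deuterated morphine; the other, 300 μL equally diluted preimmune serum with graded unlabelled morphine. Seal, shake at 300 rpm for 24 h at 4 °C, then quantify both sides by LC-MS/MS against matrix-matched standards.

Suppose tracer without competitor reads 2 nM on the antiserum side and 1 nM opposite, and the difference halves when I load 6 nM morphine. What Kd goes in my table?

Taken at face value, the readings give 1 nM free and 1 nM bound tracer, accounting for all 500 fmol loaded. With competitor, bound tracer is 0.5 nM, so free tracer is 450 fmol in 400 μL, or 1.125 nM. Adding 1,800 fmol of unlabelled morphine raises total drug 4.6-fold, giving 2.3 nM bound and about 5.2 nM free. Bound/free therefore falls from 1 to 0.444 as bound rises by 1.3 nM, and Kd is 1.3/0.556, or about 2.3 nM.

This assumes equilibrium, and the two forms start on opposite sides in the cold. Could the excess just be tracer that has yet to cross? Morphine is only 285 Da, and shaken inserts typically equilibrate such drugs in roughly four to six hours at 37 °C. Cooling slows diffusion about two- to threefold, which still fits within 24 hours. Nor would nanomolar competitor halve a difference caused by slow diffusion.

The equilibrium reading holds. Enter Kd ≈ 2.3 nM, labelled as the apparent average for the polyclonal pool.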